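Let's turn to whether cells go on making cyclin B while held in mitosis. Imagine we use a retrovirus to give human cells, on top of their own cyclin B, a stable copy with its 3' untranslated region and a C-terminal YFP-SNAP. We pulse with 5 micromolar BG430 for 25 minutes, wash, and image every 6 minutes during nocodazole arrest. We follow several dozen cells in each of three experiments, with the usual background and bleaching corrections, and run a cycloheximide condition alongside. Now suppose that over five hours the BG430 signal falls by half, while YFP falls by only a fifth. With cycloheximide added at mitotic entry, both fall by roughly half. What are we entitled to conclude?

We can conclude that the cells keep making the cyclin B reporter during mitotic arrest, and that this synthesis replaces a substantial part of what is degraded.

BG430 marks only molecules present during the pulse, so its fall tells us that half the old protein is lost in five hours. YFP reports old and new protein together, and it stands at 80% of its starting value. The difference, roughly 30% of the starting amount, is new protein that has survived to the end of the measurement. Cycloheximide confirms this reading: when we block translation, YFP falls as far as BG430. Unequal bleaching, or late maturation of YFP made before mitosis, would have left a gap in those cells too. And because BG430 falls by half either way, the drug has not appreciably changed degradation.

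We might wonder whether two bulky tags alter how quickly cyclin B is destroyed. They could, but both signals come from the same fusion protein, and that protein is the same with and without cycloheximide. A change in its stability would affect both traces, and could not open a gap that disappears when translation stops. The tags would matter if we wanted to quote five hours as the exact half-life of native cyclin B, but our question is whether synthesis continues, and that answer does not depend on the two half-lives matching.

Since the reporter carries the cyclin B coding sequence and 3' untranslated region, it is also reasonable evidence that the cells' own message goes on being translated. The slow decline in total reporter is thus a balance between destruction and continued production, with new synthesis making up about three-fifths of the old protein lost over these five hours.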